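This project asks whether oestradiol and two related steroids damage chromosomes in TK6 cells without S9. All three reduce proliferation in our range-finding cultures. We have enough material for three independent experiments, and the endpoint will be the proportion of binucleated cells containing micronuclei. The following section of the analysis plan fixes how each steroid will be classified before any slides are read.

Each steroid will receive a continuous 48-hour exposure, then washout and 23 hours in cytochalasin B (4.5 µg/mL), before it can be declared negative. A single day's treatment can miss oestradiol even when growth is halved, and recovery does not replace the second day of contact.

Exposures of 4 and 23 hours, with identical recovery, will run concurrently. All will have time-matched controls and stay under one million cells/mL.

Top concentrations will be chosen separately for each steroid and duration, near 50% relative population doubling. This is 100 × treated doublings/control doublings, where doublings are log2(final count/initial count), using dilution-corrected counts from cultures lacking cytochalasin B.

A steroid is positive if any duration gives a significant, concentration-related increase above historical limits at acceptable toxicity, and we will name that duration. It is negative without S9 only if all three are valid and negative.

Support for this longer-than-standard schedule is limited to oestradiol work from one group. Its use for the other steroids is precautionary, and the concurrent arms will test its value.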